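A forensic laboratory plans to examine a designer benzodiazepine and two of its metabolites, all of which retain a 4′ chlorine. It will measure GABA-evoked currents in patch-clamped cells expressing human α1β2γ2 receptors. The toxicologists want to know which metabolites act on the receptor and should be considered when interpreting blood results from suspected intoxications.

**1. If a metabolite gives a flat curve, can it be dismissed, and what should be run?**

It cannot be dismissed yet. Some 4′-halogenated benzodiazepines scarcely affect this receptor by themselves, although with flumazenil they reduce its current by around a third. An ordinary curve misses this, and the retained chlorine is good reason to check the metabolites.

Run the whole range from 0.96 to 3000 nM in two arms, one with 3000 nM flumazenil and one without, and perform at least four independent experiments. Expose cells to each concentration before GABA arrives, to let the effect develop. Then apply GABA near EC10, which is 2 µM in this system. The flumazenil arm needs the antagonist at both stages. Establish that it prevents diazepam potentiation, and express each arm relative to its matched vehicle. Then ask whether the metabolite brings the current below the GABA-plus-flumazenil baseline.

**2. How can a real decrease be distinguished from rundown or from an effect of flumazenil itself?**

Take three successive readings from the same cells: GABA only, GABA with 3000 nM flumazenil, and that mixture with 3000 nM metabolite. Correct them using time-matched wells that receive flumazenil but no metabolite, since currents can fade during recording. A third reading clearly beneath the first two is more than a reversal of flumazenil's action. If flumazenil raises the current and the metabolite just restores it, repeat with an antagonist that has no effect on the baseline.

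**3. What should the toxicologists be told?**

They should be told the observation and its conditions. Nobody has shown that the flat curves result from opposing actions cancelling out. Whether the inhibition extends to neurons or other subtypes is also open, and would need both arms run in those preparations, so it cannot be used to predict a patient's response to flumazenil. Report a metabolite with two flat curves as showing no detectable modulation in this assay. Report one with a confirmed decrease as inhibiting in the presence of flumazenil, and keep it on the casework panel.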